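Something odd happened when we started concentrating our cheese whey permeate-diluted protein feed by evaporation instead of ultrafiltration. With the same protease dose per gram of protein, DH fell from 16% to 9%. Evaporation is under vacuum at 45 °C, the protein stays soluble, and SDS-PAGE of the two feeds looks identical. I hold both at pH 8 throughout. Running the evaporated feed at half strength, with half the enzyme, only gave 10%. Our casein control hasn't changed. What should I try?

Try diafiltering the evaporated feed with three to five volumes of water. Evaporation keeps the permeate solutes that ultrafiltration removed, and these won't show on a gel. Halving feed and enzyme leaves their ratio to both unchanged, so that test doesn't clear them.

I'd consider these causes, in order:

1. Retained minerals and lactose are making the protein harder to digest. Calcium and sugars can stabilise folded whey proteins, and high ionic strength can slow the protease. Washing should reverse this.
2. Non-protein nitrogen is being counted as protein. Permeate contributes urea and other small compounds, inflating the DH denominator if you use total nitrogen. Measure TCA-precipitable protein in both feeds and recalculate. With OPA or TNBS, subtract each feed's own time-zero blank.
3. Lactose has glycated some lysines, which a gel can miss. This is less likely at 45 °C, but matters with long holds or trypsin. Shorten the holds and raise the pH only just before digestion.

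Run four small digests at equal true protein: each feed as it is, diafiltered evaporated feed, and ultrafiltered feed with concentrated permeate added to match. If washing restores DH and the addition lowers it, solutes are responsible. If washing fails, suspect a lasting change to the protein.

Should routine washing be impractical, dilute with water instead of permeate, or return to ultrafiltration.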